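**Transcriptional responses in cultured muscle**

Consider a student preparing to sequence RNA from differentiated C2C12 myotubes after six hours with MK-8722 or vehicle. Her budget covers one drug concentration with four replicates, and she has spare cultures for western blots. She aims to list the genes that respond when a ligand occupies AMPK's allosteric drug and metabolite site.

Her most consequential decision is the concentration. MK-8722 can stimulate signalling at about 1 µM or less without detectable respiratory harm. At a few micromolar, AMP sensing contributes substantially, and by 10 µM respiration can suffer. A generous dose therefore risks filling her list with energy-stress genes. Deleting AMPK would not resolve this, as AMP acts through the same kinase.

She should first expose the spare myotubes to 0.1–10 µM for six hours in the medium intended for sequencing, alongside a phenformin control. After blotting for phosphorylated ACC, raptor and AMPK Thr172, she should sequence at the lowest concentration where both substrates respond strongly and Thr172 remains near its resting level.

Extra Thr172 phosphorylation with little extra ACC phosphorylation is a reason to step down. It is not conclusive, because ligand binding also slows dephosphorylation, but measuring oxygen consumption helps to settle the matter. The pilot is necessary because these approximate boundaries describe short-term signalling and respiration and have not been established for transcription.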